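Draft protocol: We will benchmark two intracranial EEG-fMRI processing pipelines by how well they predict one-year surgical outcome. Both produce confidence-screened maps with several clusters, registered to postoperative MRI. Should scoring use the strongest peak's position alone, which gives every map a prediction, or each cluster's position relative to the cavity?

Comments: Peak-only scoring puts unlike cases under one heading, and a strong effect fades when averaged with cases lacking it. In sequence-learning tasks, averaging a whole block probably understates the slowing caused by a new sequence, because people adapt partway through.

Here, patients who lose only a weaker cluster resemble those later trials. They often do well, diluting the poor outcomes of patients who lose none, so a useful pipeline could score badly. Evidence across centres is mixed.

1. Locate every significant cluster relative to the cavity.
2. Benchmark on "peak resected" versus "no cluster resected", predicting failure only for the latter.
3. List partial matches separately as indeterminate.
4. Pool them only in a sensitivity analysis, to check whether prediction deteriorates in your data.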